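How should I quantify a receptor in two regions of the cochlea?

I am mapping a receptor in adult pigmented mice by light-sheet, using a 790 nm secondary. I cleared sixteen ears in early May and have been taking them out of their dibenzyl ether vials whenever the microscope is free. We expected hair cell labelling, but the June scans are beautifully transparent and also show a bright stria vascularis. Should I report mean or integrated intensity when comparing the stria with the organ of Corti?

Neither measure is trustworthy in those June scans. Cochleae left in dibenzyl ether (DBE) longer than one or two weeks develop a nonspecific strial glow. It affects 647 nm too, but at 790 nm you should expect it in almost every ear, sometimes brighter than true staining. Pigment fades meanwhile, which makes the samples look better. The mechanism is unknown, and a stable dye offers no protection.

Look at any scans from the first week, and plot intensity against time in DBE for each region and channel. Don't try to rescue later ones by subtracting surrounding tissue, which doesn't share the glow. A randomised order wouldn't have removed it either.

Since your microscope access is unpredictable, stain new ears and clear them in ethyl cinnamate (ECi).

1. Include ears without primary antibody and give them identical timing.
2. Let every incubation stand still, because agitation can break the organ of Corti. Turn the tubes over occasionally during dehydration.
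3. Cut off excess bone and vessels, and mount in 1% low-melt agarose so the modiolus is perpendicular to the optical path.
4. Run through ethanol at 20, 40, 60, 80 and 100%, allowing an hour per step, followed by fresh 100% overnight.
5. Go straight into ECi and wait at least overnight. Kept dark at room temperature, samples retain stable signal and background for several weeks.

ECi removes less pigment, so verify that a known strial marker is detectable before believing a negative result. If you need DBE, secure a booking and begin dehydrating only that day's ears about three days beforehand. Add three hours in dichloromethane and ethanol (2:1), two 15-minute pure dichloromethane washes, and about a day in DBE. Finish imaging inside a week. Holding the others dark at 4 °C in PBS with azide is reasonable, though unproven.

The evidence for these timings is qualitative and limited to one strain, so let any strial brightening in your controls define your cutoff.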